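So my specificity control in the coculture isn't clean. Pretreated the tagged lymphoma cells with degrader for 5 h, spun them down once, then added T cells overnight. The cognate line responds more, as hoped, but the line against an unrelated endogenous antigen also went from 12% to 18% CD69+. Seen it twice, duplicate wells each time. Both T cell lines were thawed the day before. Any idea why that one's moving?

My first suspect is degrader carried into the coculture, since one spin leaves enough behind to matter overnight. These are the possibilities, in order:

1. Residual compound is acting on the T cells. This is especially plausible with a cereblon recruiter, as some also degrade Ikaros and Aiolos and lower the activation threshold. Wash three times in a large volume of medium, changing tubes for the last wash.

2. The lymphoma cells have become better stimulators overall. Treatment could raise class I, CD80, CD86 or ICAM-1, or increase presentation of the other antigen. Your control line sees an endogenous antigen, so it would report any of these. Stain for those markers at 5 h and the next morning.

3. The freshly thawed T cells are noisy. That alone wouldn't favor treated wells, but it could magnify a small effect, and two runs in duplicate can't firmly establish a six-point rise. Rest them for two to three days, use triplicates, and gate on live CD8 singlets, since lymphoma cells can express CD69 too.

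For the next run, compare one wash with three, using both T cell lines and matched vehicle controls. Add T cells alone with and without degrader, and T cells with vehicle-treated targets plus the supernatant from your usual resuspended, treated cells. That last condition matters because carryover may only boost cells that are already seeing antigen. If the supernatant reproduces the rise and washing removes it, you have carryover. If it survives washing, try untagged parental cells and an inactive degrader analog to see whether it depends on degrading your target.

Should washing fail, lightly fix the targets after treatment, then quench and wash them, which stops compound leaching from live cells and further changes overnight. Check that the cognate line still responds. Until this is settled, allow that some of the cognate increase may be nonspecific too, and look for a gain clearly beyond the control's across several target-to-T-cell ratios.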